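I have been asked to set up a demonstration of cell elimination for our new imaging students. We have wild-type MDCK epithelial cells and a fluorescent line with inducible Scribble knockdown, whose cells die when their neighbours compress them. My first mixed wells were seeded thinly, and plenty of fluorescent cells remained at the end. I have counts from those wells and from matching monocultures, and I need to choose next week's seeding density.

Counts like these arise as neighbours fill the available space and squeeze the sensitive cells to death. Could adding cells backfire? It can in differentiating mouse embryonic stem cells, where killing needs proline to repress a protective stress response, and crowded wells probably run out. Labs report mixed results on that, so it needs checking in any such culture. But my cells are MDCK, and they die by compression, which crowding promotes. I will seed more densely as usual, keep monocultures at matching total density, and compare the fluorescent cells' expansion.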